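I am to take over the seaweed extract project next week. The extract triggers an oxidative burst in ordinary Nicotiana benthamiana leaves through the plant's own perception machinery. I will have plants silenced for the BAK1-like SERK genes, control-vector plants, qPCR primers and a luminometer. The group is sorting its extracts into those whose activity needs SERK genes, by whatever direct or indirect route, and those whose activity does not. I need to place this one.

Most people would compare the burst in silenced and control leaf discs and take a loss as evidence that the genes are needed. Is there any reason for me to do more?

The case that gives me pause is Arabidopsis SOBIR1. When that receptor kinase is transiently overexpressed in N. benthamiana, SERK silencing lowers its abundance together with the responses it causes. Anyone who wants to blame the signalling step itself therefore has to measure the receptor first.

My assignment, though, concerns a native response, and any route counts. If SERKs relay the signal, the burst needs them. If they maintain the supply of some receptor, the burst still needs them. A receptor blot could not move this extract from one category to the other, so the ordinary comparison answers the question.

Here is what I will do.

1. I will confirm the knockdown by qPCR in leaves at the position used for the assay.
2. I will punch equal-sized discs from several plants per group and float them on water overnight so that the wound response subsides.
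3. I will replace the water with luminol and peroxidase, plus either extract or its solvent. Separate wells will get the peptide flg22, whose burst is known to depend on BAK1.
4. I will record light for about an hour, integrate each curve and subtract the matching solvent value.
5. I will average discs within each plant and compare groups with plants as the replicates, repeating on an independent batch.

If silencing is effective and the extract's burst is intact, I will record that no requirement was detected. If the burst is clearly reduced, I will write that the full response requires SERK genes and file the extract in that category.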